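A desalting column strips small molecules from yeast extract. Make protein in that extract, and creatine phosphate looks a better fuel than fructose bisphosphate. Skip the column and the order can reverse, probably because the sugar's breakdown needs something that desalting removes.

Gene-finding programs, meanwhile, learn from known genes with some flanking DNA attached. The customary long flank can make one program less accurate while barely affecting another, and nobody knows why. In each case, a shared default helps to pick the winner.

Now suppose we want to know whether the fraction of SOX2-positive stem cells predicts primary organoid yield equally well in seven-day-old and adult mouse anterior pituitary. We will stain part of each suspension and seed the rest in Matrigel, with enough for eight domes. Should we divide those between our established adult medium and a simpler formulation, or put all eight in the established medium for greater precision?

Using one recipe puts different cells at unequal distances from their best conditions, and the more distant look less capable. Adult medium is our desalted extract, and the pups are our sugar. We could wrongly decide that their plentiful stem cells are individually unremarkable.

For pituitary, the trouble is specifically that the rich adult mixture suppresses neonatal organoid formation. So divide the domes, at both ages. Give half a reduced medium whose only added factors are RSPO1, EGF, p38 inhibitor and cholera toxin. Expect far more neonatal organoids and about the same adult number. Use at least three preparations per age, and base your main comparison on organoids per SOX2-positive cell in reduced medium.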